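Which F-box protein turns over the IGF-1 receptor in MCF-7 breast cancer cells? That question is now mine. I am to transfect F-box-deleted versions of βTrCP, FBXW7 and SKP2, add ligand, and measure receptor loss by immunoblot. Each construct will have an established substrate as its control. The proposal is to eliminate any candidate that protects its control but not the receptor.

Before eliminating anything, I must test for an SCF ligase directly. That means MLN4924 (1 μM, 24 hours) in one arm and dominant-negative Cullin1 (100 ng per 35 mm dish) in another, with and without ligand, beside vehicle, empty vector and a known substrate.

The elimination rule is unsafe because truncated βTrCP can protect a control while missing a real target, as it does with Vpu. My own hunch is that its side effects muddy the assay. Receptor turnover might be spared this problem, but I would not stake the project on it.

Rescue in either arm keeps βTrCP alive, particularly if Cullin1 inhibition works where truncated βTrCP fails. I would then knock out both paralogs, sequence each allele, and re-express βTrCP1 and βTrCP2 in separate lines in case the receptor favors one. Degradation must largely vanish and then return for me to claim a requirement. If both arms rescue just the control, I will put other ligase families first.

I am rewriting the proposal so that the panel alone cannot eliminate βTrCP.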